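A psychologist inducing feelings of unreality would naturally assume that a nature video does nothing to the control group. Yet watching it alone in dim light brings on some of those feelings, possibly through passive immersion, and the induction looks weaker than it is. Going without the treatment does not guarantee going unchanged.

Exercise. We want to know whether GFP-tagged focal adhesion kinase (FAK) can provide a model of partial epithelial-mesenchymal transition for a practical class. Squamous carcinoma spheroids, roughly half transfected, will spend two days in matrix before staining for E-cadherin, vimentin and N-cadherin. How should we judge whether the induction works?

Solution. The cells that seem untreated share junctions and medium with treated ones, and a reference group changed by its surroundings cancels some of the effect being sought. GFP-negative cells correspond to the video watchers, except that with FAK they can change more than the intended targets. Limited imaging evidence indicates that they lose E-cadherin while interior positives keep it. An internal comparison could thus make a working inducer look like an inhibitor.

The psychologist can swap the video for reading, but no cell in these spheroids can be assumed unexposed. Grow GFP-only spheroids separately, matching size and transfection efficiency. Compare whole population with whole population, positives with positives, and negatives with negatives. Score all three markers at matched positions with identical settings, and never normalise to adjacent non-green cells.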